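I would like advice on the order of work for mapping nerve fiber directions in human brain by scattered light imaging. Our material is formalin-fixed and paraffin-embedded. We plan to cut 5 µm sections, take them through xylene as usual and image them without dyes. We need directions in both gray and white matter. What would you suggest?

Image the sections while they still contain paraffin. In at least some sections like yours, both tissues give orientations in wax, but after xylene the unstained gray matter sinks into noise and only white matter remains readable. Wax makes the image much brighter, so give these slides their own, shorter exposure, below saturation. You can still stain and rescan later. Hematoxylin and eosin or Luxol fast blue brings back some gray matter orientations, although not necessarily all. Since you want dye-free maps, your order should be to cut, scan and only then dewax.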